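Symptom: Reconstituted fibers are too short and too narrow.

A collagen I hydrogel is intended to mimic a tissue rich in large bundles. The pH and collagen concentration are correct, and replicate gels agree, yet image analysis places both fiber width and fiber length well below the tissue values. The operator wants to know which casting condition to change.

Likely cause: Collagen assembling in uncrowded buffer forms its finest network. Lowering the temperature to 4 °C helps only partway. Crowding might seem likely to seed more nuclei and refine the mesh further, but at high occupancy it makes fibers longer and thicker.

Correction: Add polyethylene glycol (PEG) at 100% fractional volume occupancy, choosing 8 kDa for large bundles. At that same occupancy, 35–300 kDa gives medium fibers and 1000 kDa gives short, kidney-like ones. Rising viscosity may explain the decline.

First, quantify the target in confocal images of tissue stained with Picrosirius red. Next, compute the final PEG dose as c = φM/(2.52R³), where c is in mg/mL, φ is occupancy as a fraction, M is in g/mol and R is the hydrodynamic radius in nm. An assumed radius of 2.5 nm puts 8 kDa PEG near 200 mg/mL. Small radius errors matter, so bracket this dose.

Dissolve PEG in PBS at twice that dose. Blend it 1:1 with 2.25 mg/mL rat-tail collagen neutralized to pH 7.5, leaving about 1.1 mg/mL collagen. Denser gels need a starting solution at double their target and a fresh look at their structure. Add cells now if embedding them. Cast, allow one hour at 37 °C, and wash out soluble PEG with two changes of PBS before feeding or surface seeding. Alongside, prepare a fine-mesh control with osmotically matched 400 Da PEG, which barely crowds.

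Verification: Analyze confocal reflectance images with the ridge detection used for the tissue, remembering that the field caps measurable length and the optics blur narrow widths. If fibers are now oversized, increase PEG molecular weight without changing occupancy. Check stiffness, since bundled gels can be several times stiffer and cells may respond to that too.

Limits: Correct dimensions do not guarantee correct density or alignment. Evidence comes from a single laboratory's rat-tail preparations and does not cover low occupancy or different crowders, so image each new formulation.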